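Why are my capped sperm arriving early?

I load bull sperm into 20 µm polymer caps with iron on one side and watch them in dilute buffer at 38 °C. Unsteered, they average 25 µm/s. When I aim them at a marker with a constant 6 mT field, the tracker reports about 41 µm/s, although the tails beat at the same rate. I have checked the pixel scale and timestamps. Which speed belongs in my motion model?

These readings arise because the flagellum responds to how the head is held. A static field restrains side-to-side head rotation and probably alters the waveform, so each beat carries the cell farther. Expect roughly 1.6–1.7 times the speed at unchanged frequency, which a fixed-beat drag model will miss. The waveform explanation is still an inference.

Toggle the field while following one swimmer, and check that speed divided by beat frequency rises and falls reversibly. Confirm that empty caps do not drift. If both checks pass, use 41 µm/s for steered motion.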